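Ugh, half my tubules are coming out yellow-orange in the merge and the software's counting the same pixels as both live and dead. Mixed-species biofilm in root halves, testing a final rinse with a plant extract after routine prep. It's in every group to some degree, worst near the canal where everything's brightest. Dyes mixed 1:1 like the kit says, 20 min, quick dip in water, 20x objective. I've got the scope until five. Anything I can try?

Start with saturation and bleed-through, since it's worst where it's brightest. Turn on the range indicator and lower the laser and gain until nothing near the canal clips. Then scan sequentially, assuming SYTO 9/PI, with 488 nm collecting at 500 to 540 nm and 561 nm collecting at 610 to 680 nm. If the yellow clears, lock those settings.

Next, try the same spot at 63x, with a 1 Airy unit pinhole and roughly 0.1 µm pixels. At 20x, live and dead neighbors share pixels, so they may now separate.

If you see glowing tubule walls or haze instead, suspect leftover dye or stained dentin. Hypochlorite in your prep, especially with EDTA, can erode dentin so it stains red-orange in every group, most strongly near the canal. Give one specimen three two-minute saline washes. Free dye should fade, while bound dye tends to stay. Check a sterile, identically prepped and stained root later. If it glows too, prep future roots with saline, then 17% EDTA and a water rinse.

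If individual cells remain yellow, they contain both dyes. On spare specimens, try 1:2 and 1:3 SYTO 9 to PI, comparing untreated with killed controls (70% isopropanol for 30 minutes, then rinsed). Start that soak now.

Before five, save raw, separate-channel stacks from each group, plus single-dye controls and an unstained extract-treated piece, since plant compounds can fluoresce. Afterward, make one bacterial mask, excluding walls and haze, and classify each pixel once by its red to green ratio, using your controls to set the cutoff.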